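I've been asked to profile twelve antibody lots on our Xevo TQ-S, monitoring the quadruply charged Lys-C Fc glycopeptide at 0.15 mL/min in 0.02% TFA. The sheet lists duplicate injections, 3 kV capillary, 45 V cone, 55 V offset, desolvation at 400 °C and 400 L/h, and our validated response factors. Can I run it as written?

I notice that fragile molecules get heated before they are identified, which can turn them into convincing relatives. Chemists meet this when a hot reaction meant to remove methyl groups also ejects sulfur, leaving a product easily mistaken for the intended one. My equivalent would be sialic acid loss in the source, inflating the smaller glycoforms.

That requires sufficiently harsh conditions. On this instrument, harshness depends on desolvation temperature, gas flow and, less strongly, capillary voltage, so the cone setting alone wouldn't reassure me. But 400 °C, 400 L/h and 3 kV already lie in the region known to give negligible fragmentation for this very peptide, charge state, solvent and flow. I'll run the lots as written and apply the usual response factors.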